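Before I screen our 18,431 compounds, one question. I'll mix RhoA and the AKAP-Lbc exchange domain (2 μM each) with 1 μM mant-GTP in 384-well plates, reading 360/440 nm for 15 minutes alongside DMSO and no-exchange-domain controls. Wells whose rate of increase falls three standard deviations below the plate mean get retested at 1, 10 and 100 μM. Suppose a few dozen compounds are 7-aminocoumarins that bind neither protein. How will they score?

Your optics will see these compounds directly, because many 7-aminocoumarins absorb strongly near 360 nm and emit near 440 nm. As a rough estimate, they can be ten times brighter per molecule than mant. Assuming you screen at around 10 μM, that means up to about a hundred times the fluorescence of your 1 μM nucleotide, only part of which changes on binding.

Scoring rates would remove a steady background, provided the detector stayed linear. However, a gain chosen for mant-GTP is unlikely to leave a hundredfold margin. Bright wells will then saturate, giving flat traces or overflow values that can be scored as zero exchange. Even on scale, a drift of about 1% from bleaching or warming could rival the whole exchange signal, with downward drift mimicking inhibition.

They also absorb excitation light meant for mant. I would estimate only a 10 to 20% loss at 10 μM, but an absorbance near 1 at 100 μM would substantially flatten the slope. Both this and saturation increase with concentration, so your retest could show a convincing dose response. Neither of your controls contains compound, so neither would expose it.

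I would expect many of the bright coumarins to score as false inhibitors and survive retesting, while dimmer or spectrally shifted ones may score as inactive. Flag wells with high initial fluorescence or overflow, read hits alone in buffer, and add them to completed reactions to look for immediate optical changes. Confirm survivors with a red-shifted nucleotide or a nonfluorescent exchange assay.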